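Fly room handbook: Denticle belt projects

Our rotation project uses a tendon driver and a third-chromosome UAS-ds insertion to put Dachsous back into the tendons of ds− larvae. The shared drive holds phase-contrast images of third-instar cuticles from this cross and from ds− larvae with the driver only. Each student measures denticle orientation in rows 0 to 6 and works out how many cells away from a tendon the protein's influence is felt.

1. Cross our driver and insertion into ft− flies. Dachsous cannot signal without Fat, so these larvae reveal unrelated shifts that would inflate the range in our existing images.
2. Collect driver-only ft− larvae as well, because the two mutants have different resting patterns.
3. Score blind and subtract each mutant's own baseline, row by row, to isolate what expression changes.
4. Subtract the ft− shift from the ds− shift, since only the excess indicates signalling.
5. Record the farthest distance with a tendonward excess whose confidence interval across larvae excludes zero. Intervening cells must respond too, because relay passes through them.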